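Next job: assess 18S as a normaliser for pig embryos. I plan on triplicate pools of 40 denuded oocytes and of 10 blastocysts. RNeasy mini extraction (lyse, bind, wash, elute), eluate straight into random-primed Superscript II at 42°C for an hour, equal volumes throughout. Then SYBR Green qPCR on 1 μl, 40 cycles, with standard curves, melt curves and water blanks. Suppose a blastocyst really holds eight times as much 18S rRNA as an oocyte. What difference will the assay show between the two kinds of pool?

Let's count what enters the tubes. If one oocyte holds one unit of 18S, the oocyte pool holds 40 units and the blastocyst pool holds 80. With equal volumes throughout, we carry that twofold ratio forward unless a step treats the pools differently.

First we could lose material. At roughly 1,900 bases, 18S is well above the column's cutoff of about 200. Each pool probably contains tens of nanograms of RNA, so recovery may be incomplete, but inputs this similar should lose similar fractions. Random primers copy rRNA without needing a poly(A) tail. Its folding may reduce yield at 42°C, especially without prior heating, but it is the same molecule in both pools, and we are far below the enzyme's capacity.

Next we could gain signal from genomic DNA, since there is no DNase step and blastocysts have many more nuclei. Neither melt curves nor water blanks would reveal that. However, roughly 100 cells with several hundred rDNA copies each give us at most about 100,000 templates per blastocyst. Even an oocyte, with roughly 0.1 ng of 18S, holds around 100 million RNA copies, and the blastocyst has eight times that. With only 10% reverse transcription and all the DNA carried over, DNA would still supply only about 0.1% of the signal.

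Finally, our microlitre of cDNA may contain millions to tens of millions of copies, crossing threshold at roughly cycles 10 to 16. That is measurable, provided the baseline window ends before the rise and the standards cover that range. Otherwise we dilute both samples equally.

We should see about twice as much 18S in the blastocyst pools, or a Ct about one cycle earlier. Dividing by 10 and 40 recovers the eightfold difference per specimen, so the small gap between pools should not be read as evidence that 18S is constant per embryo.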